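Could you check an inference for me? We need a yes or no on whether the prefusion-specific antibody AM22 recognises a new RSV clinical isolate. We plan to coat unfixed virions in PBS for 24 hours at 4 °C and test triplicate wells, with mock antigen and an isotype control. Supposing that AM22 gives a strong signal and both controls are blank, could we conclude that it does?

You are letting stored material speak for fresh, so I first asked what storage might remove. A routine temperature can destroy a delicate conformation while the protein stays put. Many RSV isolates are less stable at 4 °C than at 20 °C, and can lose much of their prefusion signal in a day with total F unchanged. That is why quantitative work on untested isolates starts with brief coating at 20 °C.

To mislead you, though, that loss would have to bear on your conclusion, and you are asking only what a clear positive means. Losing prefusion F weakens AM22 binding and cannot create it. A strong signal over blank controls would establish recognition even if some antigen had decayed. Run the plates as planned, and report that outcome as a yes.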